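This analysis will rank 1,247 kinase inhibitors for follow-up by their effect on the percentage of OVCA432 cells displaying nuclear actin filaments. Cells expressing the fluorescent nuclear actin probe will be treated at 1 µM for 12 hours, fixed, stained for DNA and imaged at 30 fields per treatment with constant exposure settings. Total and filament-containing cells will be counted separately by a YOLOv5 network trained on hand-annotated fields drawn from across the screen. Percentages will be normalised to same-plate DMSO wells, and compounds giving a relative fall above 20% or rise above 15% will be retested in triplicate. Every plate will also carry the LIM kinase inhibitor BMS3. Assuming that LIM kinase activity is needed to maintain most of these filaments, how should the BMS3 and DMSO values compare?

I start from the mechanism. LIM kinase phosphorylates and inhibits cofilin, so BMS3 should free cofilin to sever actin filaments. If most of these filaments depend on the kinase, twelve hours of effective inhibition should remove many of them.

Now I imagine that the ranking proves wrong although BMS3 and DMSO looked fine on every plate. The step those wells cannot fully check is the network's handling of unusual cells. A compound might round up nuclei, dim the probe or produce bright aggregates, causing missed cells or false filaments. Triplicate retesting would repeat the same mistake.

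How likely is that here? The training fields come from across the screen, so common drug-induced appearances should be represented, and exposure is constant. A steady proportional undercount largely cancels when I normalise to same-plate DMSO. A steady false-positive rate would shrink a fall without reversing it. Treatment-specific errors could push some compounds across the modest 15% and 20% thresholds, so I would look at the images of the hits. To hide the BMS3 effect, however, the network would have to invent filaments in about as many cells as had lost them, which seems unlikely.

I also consider whether active cofilin could form nuclear cofilin-actin rods that get scored as filaments. Such rods mainly accompany strong stress, such as heat shock or ATP depletion, and I have no particular reason to expect enough here to replace the lost filaments.

I therefore expect BMS3 wells to have a clearly lower percentage of filament-containing cells than DMSO wells. With DMSO set to 1, BMS3 should fall well below the 0.8 cutoff, roughly to a half or less if inhibition is close to complete. It should serve as a sound positive control for filament loss.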